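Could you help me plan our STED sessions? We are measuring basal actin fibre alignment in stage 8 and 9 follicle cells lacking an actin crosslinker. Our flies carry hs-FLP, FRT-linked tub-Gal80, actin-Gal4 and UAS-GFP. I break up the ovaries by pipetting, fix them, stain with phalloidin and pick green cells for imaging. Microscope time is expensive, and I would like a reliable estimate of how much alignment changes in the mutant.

Change how you identify mutant cells before booking the microscope. Set up a cross in which clones lose ubiquitin-driven nuclear RFP, so that genotype no longer depends on Gal4. Your present label is suitable before stage 6, but from then on it can appear in non-mutant cells, probably because Gal80 cannot contain the driver. Their normal fibres would pull your average towards the control, however good the resolution.

Next, stop pipetting unfixed ovaries. It can produce healthy-looking patches that have lost nuclear fluorescence and other staining, which you would mistake for clones. Ease the ovarioles apart with needles, fix them, and only then move them with a 1000 µl tip.

Some damage will remain, so preview candidates in confocal mode. Favour those with twin spots, disregarding bright polar and stalk cells. Reject patches with condensed DNA and diffuse nuclear signal, and compare with identically prepared ovaries that cannot make clones.

Finally, regard any existing late-stage images as having unconfirmed genotypes. The leak is one group's unmeasured observation, so assess yours at each stage in matched animals that lack FLP.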